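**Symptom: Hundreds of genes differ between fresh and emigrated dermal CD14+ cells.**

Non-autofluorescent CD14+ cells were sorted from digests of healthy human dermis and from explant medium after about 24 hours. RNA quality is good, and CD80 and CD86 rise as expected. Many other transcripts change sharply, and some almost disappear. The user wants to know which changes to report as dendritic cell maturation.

**Likely cause:** The samples contain different subsets. Digestion releases both CD14+CD1c− macrophages and CD14+CD1c+ dendritic cells, but essentially only the latter emigrate. Macrophage genes consequently seem repressed. Stable dendritic-specific genes seem induced by about 1/(1−f), where f is the macrophage share of digest RNA.

**Remedy:** Repeat the comparison with CD14+CD1c+ cells on both sides.

1. Use a collagenase shown to preserve your markers.
2. Select live CD45+HLA-DR+CD3−CD19− singlets that are neither autofluorescent nor XCR1+.
3. Collect double positives, including CD1c-dim cells, against each preparation's fluorescence-minus-one controls. Discarding all CD1c+ events as cDC2 would remove the very cells that migrate.
4. Profile the digest's CD14+CD1c− fraction separately. If your declining genes still resemble it, examine sort purity.

**Verification:** Support for this behavior is limited, and other groups' findings vary. Digest the tissue after emigration to look for retained CD1c− cells, and culture the sorted subsets for a day to test for CD1c acquisition.

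**Remaining limits:** Inflamed skin may behave differently. Digestion can itself start maturation, and matching the subsets does not remove other culture effects.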